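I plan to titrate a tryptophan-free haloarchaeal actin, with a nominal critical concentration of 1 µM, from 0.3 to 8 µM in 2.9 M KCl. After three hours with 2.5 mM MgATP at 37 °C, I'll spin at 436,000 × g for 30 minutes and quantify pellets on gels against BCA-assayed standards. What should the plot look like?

Most people would worry about unreliable A280 readings without tryptophan, but your BCA standards take care of that.

A subtler issue is that polymer is being detected through one of its physical properties, and real material goes uncounted if it lacks the property required. This sort of actin can be invisible by right-angle scattering unless PEG is added, probably because unbundled filaments scatter too weakly. That failure, however, needs a readout that depends on the polymer's brightness. Yours measures sedimented protein, under conditions in which the polymer pellets unaided.

Go ahead as written. Expect little in the pellets below about 1 µM and a linear increase above it, and take the critical concentration from the x-intercept of pelleted against total protein.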